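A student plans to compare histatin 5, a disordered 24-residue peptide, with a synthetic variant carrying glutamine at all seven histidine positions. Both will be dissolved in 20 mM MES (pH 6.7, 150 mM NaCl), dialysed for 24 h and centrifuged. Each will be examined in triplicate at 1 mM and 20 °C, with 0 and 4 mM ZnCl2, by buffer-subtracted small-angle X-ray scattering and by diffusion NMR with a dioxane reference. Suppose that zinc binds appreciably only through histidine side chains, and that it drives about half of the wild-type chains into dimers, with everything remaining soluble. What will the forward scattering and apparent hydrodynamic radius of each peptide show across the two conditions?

At fixed peptide concentration, forward scattering, I(0), tracks weight-average molecular mass. With half the chains in dimers, this becomes 0.5 × 1 + 0.5 × 2 = 1.5 times the monomer mass, and bound zinc adds some extra contrast. A dimer's hydrodynamic radius is roughly 1.25 to 1.4 times a monomer's, and diffusion NMR will report a population average, with dioxane correcting for viscosity.

Seven glutamine substitutions could alter the chain's dimensions, but each peptide is compared with its own zinc-free sample, so any baseline difference cannot create a zinc response. The substitutions also change the mass by only about 2%. Without histidines, the variant has no appreciable zinc binding to drive dimerisation.

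The two peptides should therefore start with similar I(0) values and broadly similar radii. With 4 mM zinc, wild-type I(0) should rise about 1.5-fold, or somewhat more with the metal's contribution, and its apparent radius should grow by roughly 10 to 20%, less if zinc compacts the chains. The variant's I(0) and radius should both remain essentially unchanged.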